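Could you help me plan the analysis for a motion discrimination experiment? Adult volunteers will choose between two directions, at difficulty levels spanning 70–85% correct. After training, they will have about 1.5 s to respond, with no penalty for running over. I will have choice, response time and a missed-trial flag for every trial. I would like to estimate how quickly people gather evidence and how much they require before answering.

Start by plotting accuracy against response time at each difficulty, with confidence intervals, and put the miss counts beside the plot. Under a practised limit like yours, easier and harder trials can converge on roughly chance at the deadline even though few are missed. A model that merely discards decisions outlasting the window then predicts too many correct late answers, which puts its parameters in doubt. Not every lab gets this pattern, so your own plot matters most.

Next, put a number on the endpoint. For each volunteer, fit single-trial correctness with

logit(p) = a + b × min(t, k) + c × max(t − k, 0),

where t is response time. Require b ≥ 0, and try k in 10 ms steps up to 1 s. Evaluate the best fit at the deadline. It assumes gradual change and leans on sparse late responses, so interpret it alongside c and the miss rate.

Then simulate fixed-bound data and repeat the regression, to see whether it invents a fall to chance.

After that, fit two accumulator models, both allowing drift to vary between trials. One has fixed bounds. The other adds an identical rising urgency signal to both accumulators, with offset, shape and scale estimated freely. Urgency does better under heavy miss penalties, but is only a candidate for your design. Its fit also cannot separate it from collapsing bounds.

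Finally, judge both on predicted misses, late accuracy and BIC. Use the fixed-bound parameters if that model reproduces the first two and is comparable on the third. Should misses be fewer or the decline steeper, people may be relaxing their criterion or guessing as time expires. Compare those accounts, and add untimed blocks to test the window's role. Should late data be too sparse to decide, leave the endpoint open and retain only conclusions shared by the fixed-bound and urgency fits.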